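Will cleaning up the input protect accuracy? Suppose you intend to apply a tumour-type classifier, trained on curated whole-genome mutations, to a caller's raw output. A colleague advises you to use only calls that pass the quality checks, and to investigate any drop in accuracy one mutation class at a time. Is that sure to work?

Yes, full filtering recovers the accuracy lost to calls that fail those checks. Without it, expect a substantial loss. Changing models is no escape, as random forests, count-based networks and attention networks all degrade.

The class-by-class search is worth doing, but may find no culprit. One artefact can account for most of the damage: for one attention network on one whole-genome pipeline, removing false thymine-to-guanine calls within guanine repeats closes about four-fifths of the gap, with every other failed call still present. Assuming diffuse noise would make that removal look pointless.

Score the same labelled tumours with one fixed model on raw calls, on fully filtered calls, and on raw calls minus one class's failed calls. Begin with the substitution and context most in excess of training levels. If most of the gap closes, make that exclusion permanent. If no class helps, rely on broad filtering. If filtered accuracy is poor too, inspect surviving artefacts, mutation burden and cohort differences.

Keep every filter on for predictions, which can beat the single removal by about five percentage points.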